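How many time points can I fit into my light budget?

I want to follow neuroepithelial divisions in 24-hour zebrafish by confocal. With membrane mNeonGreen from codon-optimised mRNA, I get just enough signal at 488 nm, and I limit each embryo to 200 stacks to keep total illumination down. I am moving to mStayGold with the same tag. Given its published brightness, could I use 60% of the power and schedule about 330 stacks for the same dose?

Budget for 200. In embryos like yours, mStayGold needs about the same power as mNeonGreen. StayGold-E138D needs double, leaving about 100 stacks, and mBaoJin needs extra too. What you gain is slower fading. Purified-protein numbers, even trimmed for safety, can understate the power required twofold.

These figures rest on one microscope, so check before scheduling. Co-inject each green mRNA with identically tagged mScarlet3, image at matching settings, subtract laser-off background and average green/red per embryo. Calculate B as mStayGold's mean over mNeonGreen's. Below saturation, divide power by B and allow 200 × B stacks.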